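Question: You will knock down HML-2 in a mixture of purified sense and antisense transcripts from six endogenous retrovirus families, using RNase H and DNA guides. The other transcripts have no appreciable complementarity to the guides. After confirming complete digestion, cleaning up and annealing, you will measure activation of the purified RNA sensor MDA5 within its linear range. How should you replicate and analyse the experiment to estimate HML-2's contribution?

Model answer: Stray cleavage is the obvious concern, but RNase H needs a guide paired to RNA, and the other transcripts offer no match.

Estimating a share by removal can still mislead when the treatment indirectly shifts another contributor. The receptor blocker fucoidan, for example, can mask its own effect by somehow boosting other particle uptake. In cells, HML-2 knockdown can lower unmatched families, possibly through inflammatory feedback on their promoters, exaggerating its role.

Such feedback needs signaling and ongoing transcription, and this purified mixture has neither. Ordinary subtraction is sound. Run at least three independent digestions, each paired with a non-targeting reaction, and assay equal fractions. Subtract the no-RNA background and report the mean fractional loss of activity with its confidence interval.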